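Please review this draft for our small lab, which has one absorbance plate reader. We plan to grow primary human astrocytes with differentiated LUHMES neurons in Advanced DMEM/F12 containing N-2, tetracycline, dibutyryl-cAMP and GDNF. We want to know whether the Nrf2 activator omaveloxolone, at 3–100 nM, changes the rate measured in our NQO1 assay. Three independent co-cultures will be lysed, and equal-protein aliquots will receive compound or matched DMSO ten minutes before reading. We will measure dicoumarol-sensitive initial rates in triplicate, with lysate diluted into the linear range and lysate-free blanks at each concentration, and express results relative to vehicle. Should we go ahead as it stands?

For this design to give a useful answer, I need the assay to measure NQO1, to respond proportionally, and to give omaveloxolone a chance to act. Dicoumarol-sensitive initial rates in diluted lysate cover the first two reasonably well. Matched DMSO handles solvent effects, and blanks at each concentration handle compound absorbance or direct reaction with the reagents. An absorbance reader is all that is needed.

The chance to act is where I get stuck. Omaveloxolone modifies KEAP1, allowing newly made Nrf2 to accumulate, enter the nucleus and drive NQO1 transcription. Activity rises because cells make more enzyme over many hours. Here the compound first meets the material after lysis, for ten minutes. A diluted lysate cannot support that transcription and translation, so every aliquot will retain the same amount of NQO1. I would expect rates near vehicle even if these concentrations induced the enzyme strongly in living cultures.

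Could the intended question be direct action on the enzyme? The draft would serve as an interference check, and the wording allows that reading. In fact, that is just what is asked: whether the compound changes the rate measured in the assay. Dosing split lysates and running blanks at every concentration both fit that purpose, and it is a sensible thing to know before using this readout on treated cells. The lack of transcription is then useful, because it keeps induction out of the comparison.

Could anything about the cultures still distort the answer? The medium, its supplements or the proportion of astrocytes might alter basal Nrf2 activity and the amount of NQO1 harvested. But even a fully activated pathway would simply supply more enzyme. Compound and vehicle aliquots come from the same lysate, and dilution brings both into the linear range, so the cells need no remaining capacity to respond. Expressing each result against its own vehicle removes differences in starting activity between preparations.

I would go ahead as it stands, averaging the triplicates and treating the three co-cultures as the replicates. The result will show whether 3–100 nM omaveloxolone directly affects the assay, and I would report it in those terms.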